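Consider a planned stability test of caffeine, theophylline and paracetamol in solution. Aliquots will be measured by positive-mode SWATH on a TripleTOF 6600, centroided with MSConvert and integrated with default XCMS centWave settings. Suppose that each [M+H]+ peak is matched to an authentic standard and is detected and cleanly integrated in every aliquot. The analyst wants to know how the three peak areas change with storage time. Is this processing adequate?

The processing suits the task. Default centWave causes trouble when neutral masses must be deduced from such TripleTOF data, because its prefilter removes most of the adducts and fragments that CAMERA relies on. That kind of work calls for disabling the filter.

In this assay, standards already supply the identities, and every required protonated peak is present. No mass has to be deduced, so discarded companion ions cannot alter the answer. Keep the defaults, integrate the three targets consistently, apply the usual quality controls, and plot their areas against storage time.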